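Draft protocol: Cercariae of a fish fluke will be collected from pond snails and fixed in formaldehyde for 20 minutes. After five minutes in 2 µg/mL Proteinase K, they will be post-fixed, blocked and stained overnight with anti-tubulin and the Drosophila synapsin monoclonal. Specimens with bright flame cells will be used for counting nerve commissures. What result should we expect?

Comments: You are certifying one structure by another's survival of an erosive step. Fragile material gives way first, so such a check can pass despite serious loss. In cell fractionation, for example, the loosely bound regulator YAP1 washes out of nuclei while the histone controls remain.

Your flame cells could likewise pass while commissures go uncounted. In schistosome cercariae, Proteinase K impairs synapsin staining, probably by cleaving the epitope, and often removes tubulin labeling from nerves but not flame cells. For your species this is only a suspicion, and the alternative also needs testing.

1. Fix a batch for 2 hours in 4% formaldehyde.
2. Permeabilize for 20 minutes in 1% SDS in PBS.
3. Keep half free of protease, and digest the rest as drafted.
4. Stain both, and compare nerves and flame cells separately.
5. If digestion dims the nerves, omit it when counting commissures.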